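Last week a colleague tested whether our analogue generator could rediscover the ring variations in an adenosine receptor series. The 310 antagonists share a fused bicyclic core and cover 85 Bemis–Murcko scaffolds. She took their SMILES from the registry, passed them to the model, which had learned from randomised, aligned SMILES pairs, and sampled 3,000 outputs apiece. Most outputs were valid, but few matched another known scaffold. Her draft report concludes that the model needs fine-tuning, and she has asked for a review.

The conclusion is premature, because the run let the registry decide the atom order. Registry strings are usually canonical and often begin in an outer group. A model trained on aligned pairs has seen many targets that start just as their sources do, and it probably learns to preserve the beginning and rewrite the remainder. Here it may have kept a peripheral ring while altering the bicycle that every known scaffold contains. Random starting atoms would still leave many strings opening outside the core.

The essential revision is to put the bicycle first, which could multiply recall several times. Match it with a substructure query, generate many atom permutations with RenumberAtoms in RDKit, and write them using canonical=False. Track the matched atoms through each permutation and use _smilesAtomOutputOrder to accept strings in which they lead. Checking the first atom alone is inadequate, since the path may leave the bicycle straight away. Where branches make interruption unavoidable, favour the earliest completion. Retain one string per antagonist.

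If she can alter decoding and wants the bicycle fixed, she should also preload its opening tokens as generated output. That should add a little more, provided the prefix includes no substituent she wants changed and leaves the relevant attachment positions open. She should sample multinomially at temperature 1.2, prune unfinished strings that cannot become valid, and keep the budget in the thousands.

For scoring, she should remove each input's own scaffold, divide the distinct known scaffolds recovered by the remaining 84, and average these fractions. Recovery pooled over all inputs belongs in a separate column.

Support for this approach is narrow, so a pilot should precede the rerun. It should cross four input treatments (canonical, randomly rooted, core first and forced prefix) with sampling and beam search, at 3,000 outputs each. If both core retention and recall rise, fine-tuning may prove unnecessary.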